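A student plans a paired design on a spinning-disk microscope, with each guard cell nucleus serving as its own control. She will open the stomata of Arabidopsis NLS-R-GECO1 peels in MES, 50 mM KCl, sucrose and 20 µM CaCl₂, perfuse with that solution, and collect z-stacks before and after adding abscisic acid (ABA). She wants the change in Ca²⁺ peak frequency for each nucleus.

**What will her "before" stacks show?** They will show nuclear Ca²⁺ fluctuations. In perfused Arabidopsis peels, these occur without ABA and depend on the added 20 µM CaCl₂.

**Why doesn't pairing solve this?** The activity varies over time within each nucleus. It unsettles the baseline and leaves the origin of later peaks ambiguous.

**What should she change?** Omitting the calcium largely prevents the background, and fluctuations still follow ABA. She should open the stomata in the complete solution, then collect her baseline stacks in an otherwise identical solution lacking CaCl₂.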